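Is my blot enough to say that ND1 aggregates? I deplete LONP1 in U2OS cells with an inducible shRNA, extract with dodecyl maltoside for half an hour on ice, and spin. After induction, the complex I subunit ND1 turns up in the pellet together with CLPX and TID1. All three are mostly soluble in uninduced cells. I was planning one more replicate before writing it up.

Not yet, and an identical replicate will leave the same ambiguity. CLPX and TID1 are matrix proteins, whereas ND1 is buried in the inner membrane. A membrane protein can pellet after gentle extraction and still disperse readily, even while aggregates in the same tube resist. Its solubility in uninduced cells does not tell you which has happened.

Use that replicate to compare extracts with and without sonication. Bring induced and uninduced lysates to 2 mg/mL, save input, and split each. Give one tube eight 5-second pulses on ice, in the detergent and before the spin, without foaming. Centrifuge everything cold at 20,000 × g for 15 minutes. Wash the pellets twice, dissolve them to the original volume in buffered 8 M urea with 1% SDS, and blot equal volumes to get pellet/(pellet + supernatant).

Check that SOD2 and VDAC are extracted and that CLPX still pellets after induction. If the extra ND1 also stays down, you have support for aggregation. If it moves up, call it detergent-insoluble but sonication-sensitive. Few proteins have been examined this way, so ND1 could do either.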